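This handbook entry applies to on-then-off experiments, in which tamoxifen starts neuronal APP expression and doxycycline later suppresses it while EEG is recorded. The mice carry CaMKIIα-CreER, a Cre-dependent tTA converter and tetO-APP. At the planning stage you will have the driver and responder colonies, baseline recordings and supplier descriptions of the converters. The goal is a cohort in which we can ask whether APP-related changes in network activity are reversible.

1. Order ROSA-LNL-tTA. It should give two to three times endogenous APP in this kind of cross. Although ztTA has the stronger promoter and better reporter performance, it can yield no detectable transgene here, leaving doxycycline nothing to suppress.

2. Allow for zero expression in the schedule. Every link from excision to responder activation must work, so output cannot be scaled from another converter. If you inherit ztTA mice, assume endogenous APP levels until you have measured them.

3. Breed a pilot before implanting electrodes. Use about four mice each of nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen. These groups separate induced expression from background at each stage.

4. Induce at about eight weeks and harvest two weeks later, keeping the mice off doxycycline. The expected level assumes 180 mg/kg tamoxifen intraperitoneally on five consecutive days. Check tolerability first, because this regimen can kill mice, especially older ones.

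5. Probe with 6E10 beside a known positive lysate. This human-specific antibody shows whether any transgene is present, and the control distinguishes a failed blot from a failed cross.

6. Quantify total APP with Y188. Divide each APP/GAPDH ratio by the nontransgenic mean, so that 1 means no added protein. Use standards from 0.5 to 4 times endogenous to cover either outcome.

7. Assess leak in the untreated triples. A Cre reporter can leak where APP does not, so it cannot tell you whether your baseline is clean.

8. If nothing is expressed, test stop-cassette excision and tTA transcripts, or switch converters. These tests locate the broken step.

9. Expand only when the level suits the question. Two- to threefold may serve circuit work, but plaques within a year typically need five- to tenfold.

10. Repeat the pilot whenever an allele changes. The ztTA failure is unexplained, thinly documented and possibly colony-specific, and constitutive Cre or another responder could change the ranking.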